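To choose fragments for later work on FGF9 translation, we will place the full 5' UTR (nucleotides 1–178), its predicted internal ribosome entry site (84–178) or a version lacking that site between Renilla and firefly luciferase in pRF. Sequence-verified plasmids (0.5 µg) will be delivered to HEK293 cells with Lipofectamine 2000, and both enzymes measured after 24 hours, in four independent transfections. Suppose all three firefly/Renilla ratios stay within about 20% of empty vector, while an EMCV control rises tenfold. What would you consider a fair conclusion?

I start from what firefly light reports, which is active enzyme made by any route. In pRF that includes internal initiation, a little readthrough or reinitiation, and translation of separate transcripts arising from cryptic promoters or splicing. Those transcripts would worry me if an FGF9 insert had raised the ratio, but they generally add firefly signal, and here there is no increase to explain. To hide an IRES, aberrant splicing would have to remove most of the relevant message in both constructs carrying the element and happen to leave them at the empty-vector level. That seems unlikely.

Could the baseline conceal activity instead? An insert might reduce background readthrough while contributing some internal initiation of its own. But the full UTR, the isolated element and the deletion all agree, so removing the predicted site makes no appreciable difference. Only weak activity, around the size of the background, could plausibly hide there. The tenfold EMCV response shows that these cells and this assay can reveal internal initiation. If the FGF9 sequence had no IRES activity at all, I would expect exactly the pattern described.

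The remaining limit is context. Some cellular elements are proposed to act only under stress or with factors specific to a cell type, and EMCV does not test for those requirements. That limits how far I would generalise, without undermining the measurement.

I would conclude that neither the full FGF9 5' UTR nor nucleotides 84–178 shows detectable IRES activity in pRF in HEK293 cells under these conditions. The differences within 20% give no basis for ranking fragments or calling 84–178 a functional IRES, and this negative result needs no cryptic-promoter controls to stand. For later translation work I would keep the full UTR, using a monocistronic reporter, and revisit internal initiation only under a specifically motivated condition, such as hypoxia.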